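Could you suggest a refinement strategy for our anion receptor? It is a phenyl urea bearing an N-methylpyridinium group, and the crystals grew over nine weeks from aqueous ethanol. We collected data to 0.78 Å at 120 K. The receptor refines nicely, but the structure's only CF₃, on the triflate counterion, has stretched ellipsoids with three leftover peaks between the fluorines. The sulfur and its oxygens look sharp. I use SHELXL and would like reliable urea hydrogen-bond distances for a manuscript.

Untidy CF₃ density after weeks in wet ethanol deserves an identity check when the group sits on an aromatic ring, particularly para to NH in a basic salt, because it can hydrolyse to a carboxylic acid. Yours belongs to triflate, which is stable under these conditions and often disordered. You can go straight to a conventional disorder model.

1. Save the current refinement for comparison. Since the sulfur and oxygens are well defined, begin by splitting only the fluorines.

2. Put the existing three in PART 1 and assign the three leftover peaks to PART 2, closing with PART 0. Give the sets occupancy codes of 21 and −21, and start the second free variable at about 0.7.

3. Apply one SADI instruction to all six C–F bonds, another to the F···F distances within each orientation, and a third to the S···F distances. The C–F bonds should settle near 1.33 Å.

4. Refine the split atoms isotropically until the occupancy is steady. Then make them anisotropic with RIGU and gentle SIMU restraints.

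5. Inspect the carbon. If it remains elongated, split it too and extend the restraints accordingly. If the minor occupancy falls to nearly zero, go back to a single orientation.

6. Find the urea hydrogens in the difference map and refine them, with a soft N–H distance restraint if necessary. Use HTAB, with EQIV for symmetry-related acceptors, to obtain the hydrogen-bond geometry and uncertainties. Base your discussion on N···O distances, which X-rays determine better than H···O distances.

7. Update the weights and refine to convergence. Confirm that the map around the anion is essentially featureless and the ellipsoids are plausible, then run checkCIF.

Keep the expected formula, and state the occupancies and restraints in the manuscript. Because the acceptor oxygens are ordered, the fluorine disorder should have little effect on the distances you want.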